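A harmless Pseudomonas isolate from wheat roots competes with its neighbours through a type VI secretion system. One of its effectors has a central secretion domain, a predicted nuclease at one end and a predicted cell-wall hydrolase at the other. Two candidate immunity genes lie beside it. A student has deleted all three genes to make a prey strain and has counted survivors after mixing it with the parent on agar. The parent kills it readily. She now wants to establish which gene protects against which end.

A hasty analysis could label a working domain inactive and its immunity gene unnecessary. The producer's own species can resist a delivered domain even after immunity is deleted. One gene then protects fully, and the results look consistent although a whole pair is missing. Secretion checks and catalytic mutants cannot expose an activity to which the prey is insensitive. Unless kin resolve both pairs, repeat the mapping in a susceptible second species.

First, express each domain separately in laboratory Escherichia coli, giving the hydrolase a periplasmic signal peptide and using the secretion domain alone as a control. Toxicity indicates susceptibility, although it does not show delivery.

Next, remove the attacker's background killing, since E. coli lacks immunity to its other effectors. Find them by comparing wild-type and secretion-deficient secretomes. Delete them and the effector under study, retaining immunity and structural genes. The resulting strain must still secrete the tube protein Hcp yet kill no more than a secretion-deficient mutant. Residual killing suggests a missed effector. If deletions impair secretion, inactivate the effectors catalytically instead.

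Supply this attacker with empty vector, the full effector, or either single-end truncation retaining the whole secretion domain. Include a secretion-deficient control, verify secretion of each protein, and confirm that the full effector restores killing.

Prepare both E. coli and the locus-deleted kin with empty vector, each immunity gene alone, or both. Compete all combinations, starting at four attackers per prey cell for four hours on agar. Adjust until the full effector clearly separates from empty vector, then compare log counts within each species.

Assign a pair when only one of the genes protects against a truncation. Prey susceptible to both ends should need both genes against the full effector. If a truncation kills neither species, try other prey or conditions before calling it inactive. Such kin resistance has rarely been documented, and its frequency is unknown.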